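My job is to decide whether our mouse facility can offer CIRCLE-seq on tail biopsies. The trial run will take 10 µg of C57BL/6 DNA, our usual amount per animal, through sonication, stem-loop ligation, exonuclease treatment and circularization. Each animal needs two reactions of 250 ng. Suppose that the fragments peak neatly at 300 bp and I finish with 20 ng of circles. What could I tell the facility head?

I would be judging a whole technique from one version of its preparation. A shortfall at the end of a chain doesn't say where the material went, and it is easy to blame the sample size when an early processing choice is responsible.

My early choice is sonication. The tidy peak wouldn't clear it, since length says nothing about whether both ends can take an adapter, and the exonucleases remove whatever is incompletely ligated. Damaged ends are only a plausible explanation. But extrapolating from 0.2% recovery, I would demand 250 µg per mouse and might turn down a workable service.

So I could report only that biopsies are insufficient with our sonication. Circle yield can be far higher with enzymatic fragmentation, where under 4 µg can be enough for a reaction, although the evidence is too sparse to promise that here. Before requesting larger samples, I would repeat the run with 3.5–4 µg in EDTA-free buffer, digested to 300 bp as judged from a brief time course. Then I'd divide 500 ng by the new recovery. Anything from 5% upward would bring the requirement within one biopsy.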